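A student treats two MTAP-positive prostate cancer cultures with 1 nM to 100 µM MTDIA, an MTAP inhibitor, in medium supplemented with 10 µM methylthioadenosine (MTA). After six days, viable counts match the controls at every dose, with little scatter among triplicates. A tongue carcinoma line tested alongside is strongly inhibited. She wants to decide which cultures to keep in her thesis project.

**1. What should she do before dropping either culture?**

She should treat both for at least 12 days with added MTA. Slow responders can look unaffected for most of a week and then show nanomolar IC50s, so an early reading may understate potency a thousandfold or more. Her triplicates establish precision, and the tongue line establishes that the drug works. Neither establishes that the prostate cells were exposed for long enough.

**2. How should she run and analyze the repeat?**

She should combine a broad dose range, beginning near 1 nM, with each of 0, 10 and 20 µM MTA, including an inhibitor-free control at each level. The supplement matters because the cells' own MTA escapes into the medium, and 10 µM can miss sensitivity that 20 µM reveals.

Every 48 hours, she replaces the medium, drug and MTA. Every four days, she counts viable cells in a small aliquot and moves the remainder into larger vessels so that crowding never halts the controls.

For days 4, 8 and 12, she corrects for cells removed and calculates treated count divided by matching MTA-only count. The dose giving 0.5 is the absolute IC50, which she reports with its day and MTA concentration. She prolongs the experiment if the value is still declining and repeats any conflicting readings, since the middle of the course can be erratic.

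**3. What would justify calling a culture nonresponsive, and would a blot be enough?**

Its curve must remain flat over the entire supplemented course. Until then it is an unresolved candidate, unsuitable as a negative comparator. Increased MTAP protein around day 4 would hint that the cells are temporarily buffering MTA accumulation. However, that explanation rests on a correlation in very few lines, and only continued counting will show whether her cultures eventually respond.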